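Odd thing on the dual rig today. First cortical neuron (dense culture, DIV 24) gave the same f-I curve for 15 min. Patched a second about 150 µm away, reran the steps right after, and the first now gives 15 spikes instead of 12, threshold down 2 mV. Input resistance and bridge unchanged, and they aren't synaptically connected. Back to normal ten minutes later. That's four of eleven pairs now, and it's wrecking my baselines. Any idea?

My best bet is mechanical stimulation from patching the second cell. Outflow and indentation open mechanosensitive channels, starting a calcium wave that reaches roughly a third of nearby neurons, apparently through gap junctions, so no synapse is needed. Those cells stay more excitable for several minutes with unchanged input resistance, which fits your four of eleven.

Next time, position both pipettes before sealing either, use light pressure (around 20 to 30 mbar), and pick the second cell downstream. Start baselines ten minutes after the second break-in, once two f-I curves agree. Restart the clock after any further approach, even a failed one.

Less likely is potassium or ATP blown out of the pipette, since ATP can set off an astrocyte calcium wave. To check, record one cell and seal onto a second with internal or bath solution, several times each given your hit rate. An effect with both suggests a mechanical trigger. An effect only with internal implicates its contents, and omitting ATP separates that from potassium.

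Also look through the four affected recordings. A depolarization starting a few seconds after the approach and lasting tens of seconds, with or without spikes, would fit the wave, though potassium also depolarizes. Extra synaptic events suggest you stirred up the network. If threshold, rest and spike peak all shifted by 2 mV, check the shared bath reference, though an offset only adds spikes if you readjusted the holding current.

Your existing pairs should be usable if they recovered before any treatment.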